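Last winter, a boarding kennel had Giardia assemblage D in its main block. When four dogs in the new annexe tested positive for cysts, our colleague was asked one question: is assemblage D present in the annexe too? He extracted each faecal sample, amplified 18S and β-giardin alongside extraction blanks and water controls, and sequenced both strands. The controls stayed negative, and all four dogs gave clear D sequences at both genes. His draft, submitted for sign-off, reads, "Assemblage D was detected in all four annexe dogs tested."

Confirm that the reads match D at the positions separating it from the other assemblages, because the conclusion rests on that identification. If they do, the draft can be signed as written.

There is a circumstance in which matching results at these two genes are too little. If someone wants to declare a dog free of zoonotic Giardia, it matters that both PCRs can preferentially copy a host-adapted assemblage and leave an accompanying B undetected. That judgement has to wait for a successful assay able to reveal B in a mixture. This request, however, asks only whether D is present. An overlooked companion would not make the D sequences any less real, and two concordant loci are sufficient evidence for them.

The normal sign-off therefore applies.

1. Open the chromatograms, trim the low-quality ends, and check that forward and reverse reads agree at the informative bases.
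2. Align each consensus with established references for the assemblages, including both C and D, instead of relying on the name attached to the top database hit.
3. Check that the negative extraction blanks and water controls are documented in the run record, since the laboratory may have handled D before.
4. Match the tube identifiers to the submission forms, confirming that all four dogs were housed in the annexe when sampled.
5. Issue the sentence he drafted, together with the sampling dates, the loci sequenced and the references used.
6. Archive the traces and store the remaining DNA under the usual laboratory procedure.

His wording is suitably narrow. It says that D was detected without claiming that D was alone, and it does not assert that infection travelled from the main block, which sharing a common canine assemblage could not establish. There is no reason to delay the report for glutamate dehydrogenase sequencing or assemblage-specific tests, as finding something additional would leave the kennel's answer unchanged.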